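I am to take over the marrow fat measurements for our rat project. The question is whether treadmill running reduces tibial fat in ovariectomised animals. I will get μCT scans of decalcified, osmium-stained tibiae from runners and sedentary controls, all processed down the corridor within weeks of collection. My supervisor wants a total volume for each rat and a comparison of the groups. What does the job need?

First I must look at the wall of every proximal shaft in cross-section, with the groups concealed and the contrast adjusted to show the faint cortex. Each bone gets marked intact or ruptured before I threshold anything. Only a real break counts, so I will ignore vascular canals and thin staining.

My reason is that ruptured mouse tibiae read low for proximal and total fat while showing no detectable distal loss. A bright ankle end would give me false comfort, and a few extra ruptures among the runners might pass for a benefit of exercise. I don't expect breaks after routine handling, but I still have to look.

The loss is established only in female mice with drug-expanded fat, so I need to check it in rats. I will tally breaks by group and batch, divide the volumes at the tibia-fibula junction, and compare matched broken and unbroken bones in both regions.

If all the walls are sound, I will analyse normally. Otherwise my supervisor gets proximal and total results from intact bones, with the all-bone version and regional sample sizes attached.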